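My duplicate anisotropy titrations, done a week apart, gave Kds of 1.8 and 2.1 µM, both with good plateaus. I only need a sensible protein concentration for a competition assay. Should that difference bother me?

No, that's good agreement for titrations done a week apart. Call the Kd 2 µM and go ahead.

I'd use about 3 µM protein, with the same buffer and tracer concentration as before. Provided the tracer is well below the Kd, that gives about 60% bound with either of your values. Use 2 µM if protein is scarce, or 5 µM if you need a bigger signal window and can accept higher IC50s.

Put tracer-only and no-competitor wells on every plate, and include unlabelled ligand as a positive control. If you want Ki values, fit an exact competitive binding model, since Cheng-Prusoff is unreliable with this much tracer bound.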